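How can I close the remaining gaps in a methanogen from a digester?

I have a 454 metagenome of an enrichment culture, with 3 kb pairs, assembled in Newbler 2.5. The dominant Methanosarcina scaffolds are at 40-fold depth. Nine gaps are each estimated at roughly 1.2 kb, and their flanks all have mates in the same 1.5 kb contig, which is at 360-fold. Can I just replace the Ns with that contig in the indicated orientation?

That ninefold depth suggests nine copies collapsed into one contig, whose ends may well continue into sequence found beside just one copy. It is also longer than your gaps, which fits Newbler's habit of leaving overlaps. Dropping it in whole risks both duplicating bases and transplanting another locus's DNA. A strict end-to-end merger could instead refuse most of the real joins.

BLASTN the kilobase next to each gap edge against all contigs, on both strands. Reasonable, though unoptimised, cutoffs are identity above 95% and E below 1e-10, applied only to what aligns. Take hits that point correctly into the gap even when the repeat has an unaligned end. Look at those ends by eye. Finding one in the flank of another gap is good supporting evidence.

Now the crucial part: clip the repeat wherever its tip conflicts with the unique flank, and let the flank supply those bases. Do this separately for each gap, then make the consensus with each overlap used once. Finish by checking fill lengths against the estimates and remapping your pairs.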